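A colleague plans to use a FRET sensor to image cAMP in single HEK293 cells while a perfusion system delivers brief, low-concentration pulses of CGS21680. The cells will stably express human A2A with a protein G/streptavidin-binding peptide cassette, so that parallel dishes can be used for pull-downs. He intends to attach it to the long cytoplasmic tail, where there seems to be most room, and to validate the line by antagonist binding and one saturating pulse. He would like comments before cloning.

The cassette should move to the other end. In stable HEK293 lines, A2A tagged this way on its tail needs about 20 to 30 times the agonist concentration to give half-maximal cAMP, compared with A2A tagged at the N-terminus. Its antagonist binding remains tight and its maximum comparable. Both proposed checks would therefore pass, while the low pulses that matter could produce little response. Imaging single cells does nothing to recover that sensitivity.

He may ask why the potency falls. The likely explanation is that the cassette gets in the way of coupling to Gs, but this is unproven. Tail-tagged lines also have fewer receptors, which may contribute. His choice does not depend on settling the matter, because the N-terminal construct gives potent responses whichever explanation holds.

He should place two protein G domains, a TEV site and the streptavidin-binding peptide, in that order, in front of the complete receptor, with no extra signal peptide. For the new imaging setup, he should record full agonist curves alongside untagged receptor at similar surface levels, looking for a rightward shift beyond repeat and clone variation. I recommend proceeding with the N-terminal design.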